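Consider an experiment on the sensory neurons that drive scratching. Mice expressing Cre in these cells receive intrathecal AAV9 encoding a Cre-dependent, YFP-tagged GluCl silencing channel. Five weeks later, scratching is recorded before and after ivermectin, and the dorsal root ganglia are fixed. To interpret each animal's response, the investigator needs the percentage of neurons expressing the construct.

Such percentages come from classifying cells by brightness, and a tagged channel can be too scarce to classify reliably even after immunostaining. Detect the tag's mRNA by amplified in situ hybridisation instead. Count neurons exceeding the mean plus two standard deviations of background in negative-control-probe sections, and divide by all neurons scored. Measure leak identically in Cre-negative mice given the same virus. Evidence that antibodies undercount is only qualitative, so if you prefer them, first confirm that they give distinct positives and match hybridisation on neighbouring sections.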